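When a drug changes your signal, what gets the credit? Neuroscientists use DL-AP5 to block one class of glutamate receptor. Around pH 7.0, however, one of its two isomers also enhances an acid-sensing channel that injures neurons, which could conceal the benefit of blocking the receptor.

Or take gadolinium, used to size up a neuron's inward sodium leak. With calcium and magnesium lowered, it probably shuts an outward current as well, and the two partly cancel in the subtraction. Both drugs have a side action that lands in the very measurement we care about.

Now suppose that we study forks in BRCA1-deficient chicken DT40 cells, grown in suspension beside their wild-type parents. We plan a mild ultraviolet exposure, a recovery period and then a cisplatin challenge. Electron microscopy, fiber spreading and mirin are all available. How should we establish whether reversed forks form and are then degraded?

If we just inhibit the nuclease and take the difference, any side action joins our estimate. For receptor blockade, read protection from MRE11. For the extra channel, read repriming, which leaves gaps behind forks and may increase after that ultraviolet exposure. In the few lines examined, mirin suppresses those gaps, perhaps by shifting forks toward reversal. Unlike our neuronal examples, that would inflate the answer. In chicken cells we can only suspect it, and check whether mirin lowers the gapped fraction.

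So mirin rescue alone won't tell us that reversed forks were ever there to be degraded. We measure degradation on fibers, with 20 minutes of IdU followed by 60 of CldU plus cisplatin, confirming that challenge alone shortens IdU tracts. And we count reversal without mirin in the wild-type parents, with and without ultraviolet. Less reversal there, with more gaps and intact tracts in the pre-exposed mutant, would point to suppressed formation.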